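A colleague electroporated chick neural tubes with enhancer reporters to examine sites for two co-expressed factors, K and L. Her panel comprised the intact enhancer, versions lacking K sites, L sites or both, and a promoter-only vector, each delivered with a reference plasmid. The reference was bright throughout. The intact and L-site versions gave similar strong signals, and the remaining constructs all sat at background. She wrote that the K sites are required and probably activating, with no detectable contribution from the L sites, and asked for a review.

The construct lacking both kinds of site is among those at background, and that supports her reading. A silent mutant can be misread when its sites normally prevent a neighboring factor from repressing. That neighbor's sites look unimportant when removed alone, and their function emerges only when removing them from the silent construct brings expression back. Her panel already contains that combination, and expression does not return. Repression through the L sites therefore does not explain the loss, and the ordinary analysis can proceed.

1. Define the measured region from the reference channel, at the same axial level and stage in each embryo. This keeps reporter brightness from influencing which cells are scored. The bright reference also shows that the dark constructs were not simply failed electroporations.

2. Subtract background in each channel and divide reporter by reference, using fixed imaging settings within a batch. Keep these ratios on a common scale so that overall losses stay visible.

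3. Treat each embryo as one observation and plot all five groups. Compare each mutant with the intact enhancer using a rank test, and give effect sizes with intervals. Show the promoter-only values beside the two silent mutants so that readers can see the baseline.

4. Check the substitutions against overlapping predicted or footprinted sites, as for any mutagenesis, to see whether another known element was altered.

5. Draw a provisional activating arrow from the K sites, and report no detectable effect of the L sites in this fragment at this stage.

Her wording is suitably limited. It concerns sequences, since reporter mutations alone do not identify the bound protein, and "probably" leaves room for factors she has not examined. No further construct or misexpression experiment is needed for this claim, and I would accept the conclusion as written.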